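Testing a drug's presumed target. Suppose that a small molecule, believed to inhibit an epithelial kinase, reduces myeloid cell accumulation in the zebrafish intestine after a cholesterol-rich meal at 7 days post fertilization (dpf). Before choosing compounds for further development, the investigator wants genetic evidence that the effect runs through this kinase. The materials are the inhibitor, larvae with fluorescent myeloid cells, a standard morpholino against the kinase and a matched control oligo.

A hasty test could wrongly declare the drug off-target. If eggs are injected and the week-old larvae respond normally, the kinase appears irrelevant, although injected oligo is wearing off after about 5 dpf and the kinase may have returned.

The oligo can instead be supplied in the water. In 6 dpf zebrafish, ordinary morpholino given this way partially knocks down intestinal genes. With oligos against ASC or IL-1β, this is enough to prevent myeloid accumulation after a high-cholesterol meal.

Why should a molecule that crosses membranes poorly get in? The likely route is pinocytosis, since tagged oligo appears in a mid-intestinal segment whose enterocytes engulf gut contents. That explanation is an inference from where the label lies, but the decision to soak rests on the knockdown itself and does not depend on it.

1. At 6 dpf, divide siblings between 20 µM kinase oligo and 20 µM control oligo.
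2. Soak for 24 hours. A stable kinase needs longer to decay, in which case start from 48 hours and adjust, feeding all groups at the same age.
3. Split each group between inhibitor and vehicle, and give a 6-hour meal with the oligos still present. Include control-meal larvae as a baseline.
4. Count intestinal myeloid cells blind.
5. Check delivery in parallel. Soak ubiquitously GFP-expressing siblings from 6 dpf for 48 hours in 20 µM untagged anti-GFP or control oligo, and compare gut fluorescence blind. Dimming shows that active oligo enters.

Knockdown that mimics the drug supports the proposed target. A further effect of the drug in knockdown larvae does not show a second target, because partial knockdown leaves kinase to inhibit. Nor does a missing phenotype refute the proposal, since efficacy against this kinase is not established. Run the four soaked groups first, and turn to a null mutant if the argument requires complete loss.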